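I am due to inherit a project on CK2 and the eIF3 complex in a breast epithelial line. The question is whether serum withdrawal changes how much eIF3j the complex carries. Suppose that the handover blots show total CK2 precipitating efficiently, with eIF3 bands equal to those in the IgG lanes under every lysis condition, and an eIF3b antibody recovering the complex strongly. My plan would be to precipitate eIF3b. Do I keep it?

For complexes bound to a kinase, I'd normally precipitate the kinase, since TSC subunit pulldowns miss the increase in Akt-bound TSC1 in Jurkat cells lacking CBAP. But that requires the complex to come down specifically. Here CK2 would yield no more eIF3 than IgG does. Whether binding is fleeting or absent, any ratio from that eluate would describe background. So I'll keep eIF3b as bait, include IgG, and compare eIF3j/eIF3b with and without serum. I'll report the result as the composition of the overall eIF3b-containing pool.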